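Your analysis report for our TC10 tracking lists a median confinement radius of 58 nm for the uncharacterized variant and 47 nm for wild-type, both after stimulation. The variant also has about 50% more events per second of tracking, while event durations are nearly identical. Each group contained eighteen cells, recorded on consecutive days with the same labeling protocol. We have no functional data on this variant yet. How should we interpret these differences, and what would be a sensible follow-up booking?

The variant appears to enter confinement more often, with no change in how quickly it leaves. That would fit more frequent encounters with binding partners or membrane domains, but it doesn't yet show greater TC10 activity. Even an inactive variant could stop more often if it holds on to a slow-moving exchange factor (GEF). With only stimulated cells, we also can't tell whether the difference is constitutive or part of the response.

The frequency is the more promising result. An 11 nm difference in radius could reflect looser confinement, perhaps with a different partner, but it could also come from poorer localization precision, which is often 20 to 30 nm in this kind of experiment. If each construct was recorded on its own day, a change in focus, illumination or cell condition could contribute to both differences, even with identical labeling.

Before booking, compare localization precision, spot density, track length and diffusion between events in the existing data. Crowding causes linking errors, and slower diffusion produces more chance detections of confinement. Plot one value per cell, and check that the differences survive matching spot brightness and track length, as well as modest changes to the detection threshold.

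For the follow-up, I'd book three sessions with independent transfections, each covering wild-type and variant before and after stimulation. Aim for about ten cells per condition per session, alternate the constructs and keep the time after stimulation fixed. Include a fixed sample with the same label to measure the apparent radius of an immobile molecule. If time allows, add GTP-locked TC10 Q75L to show what activation looks like in this assay. Treat each session as one replicate.

A higher frequency at rest would suggest a constitutive change, while a gap that appears only after stimulation would suggest greater responsiveness or binding to a recruited GEF. Either would justify a PAK-PBD pull-down for GTP loading. If loading is low, consider trapping by a GEF. That varies between systems and may not hold for TC10, so check by two-color imaging with a candidate GEF, using an inert membrane protein as the control. If loading is normal, look at membrane targeting, especially if the substitution lies near the lipid-modified C terminus. If you can only book one session, run both constructs side by side, with and without stimulation.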